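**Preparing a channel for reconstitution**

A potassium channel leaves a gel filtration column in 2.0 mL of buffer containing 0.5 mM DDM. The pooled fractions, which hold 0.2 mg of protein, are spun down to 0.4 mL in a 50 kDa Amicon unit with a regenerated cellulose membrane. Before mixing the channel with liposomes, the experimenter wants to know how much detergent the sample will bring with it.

Estimate the detergent with an empirical retention factor matched to the device, membrane, cutoff and starting concentration. Micelle mass is a poor guide. DDM micelles weigh roughly 70 kDa, yet dilute DDM passes almost freely through 50 kDa polyethersulfone (PES) Vivaspin units, while accumulating in 50 kDa cellulose and 30 kDa PES units.

For an n-fold concentration, use:

final free detergent = initial × [1 + cf × (n − 1)].

The factor cf runs from zero for free passage to one for complete retention. For this Amicon unit, start with about 0.6. The estimate is 0.5 × (1 + 0.6 × 4) = 1.7 mM, or about 0.7 µmol. Assuming free passage would underestimate it roughly threefold.

Next, add protein-bound DDM, which stays in any of these devices. It is usually below two grams per gram of protein, or under about 0.8 µmol here.

Because these factors have had little replication, spin buffer alone under identical conditions and check that detergent in the retentate and filtrate balances the feed. Assay protein-rich or lipid-rich samples directly, as they may retain more.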